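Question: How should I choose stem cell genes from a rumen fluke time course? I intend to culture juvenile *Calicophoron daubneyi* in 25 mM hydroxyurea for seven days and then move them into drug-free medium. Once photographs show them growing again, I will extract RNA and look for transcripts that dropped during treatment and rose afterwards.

**Likely trouble.** You may harvest worms that are growing but barely dividing. After this treatment, Italian-strain juvenile liver flukes gain about a fifth in area within three days, while EdU-positive nuclei remain scarce. That applies in RPMI with 50% chicken serum and 500 µM EdU. It may not carry over to rumen flukes, but photographs cannot tell you, and insisting on a rebound could discard the genes you want.

**Check recovery first.**

1. Keep untreated worms of matching age.
2. Sample on the last treatment day, and three and seven days after washout.
3. Each time, give a 24-hour EdU pulse, count labelled nuclei, and measure your species' counterparts of the presumed stem cell markers *nanos* and *ago-2*.

**Act on the result.**

- If labelling and markers both return, require candidates to rebound under that regimen.
- If both stay low, try less drug first and repeat the check. Liver fluke growth and labelling are reduced from 10 mM, but no reversible dose is established. Should you keep 25 mM, try advancing genes that fall and stay low with the markers. This filter has not been validated, so its hits need in situ confirmation.
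- If markers persist without labelling, abandon drug-based filtering and use in situ co-localisation in untreated worms.

**Screen without the drug.** A workable route in liver fluke, though not demonstrably a better one, compares cultures with and without 50% chicken serum. Adapt it to your medium, checking that serum gives higher marker expression at four days and several times more labelled nuclei after seven days in EdU. Some division continues without serum, so genes may be missed. General growth also stops, so confirm hits in situ against a 24-hour EdU pulse. Longer labelling can include differentiated progeny.

Start with the serum comparison, and leave rebound out of your criteria until labelling and markers have both come back.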